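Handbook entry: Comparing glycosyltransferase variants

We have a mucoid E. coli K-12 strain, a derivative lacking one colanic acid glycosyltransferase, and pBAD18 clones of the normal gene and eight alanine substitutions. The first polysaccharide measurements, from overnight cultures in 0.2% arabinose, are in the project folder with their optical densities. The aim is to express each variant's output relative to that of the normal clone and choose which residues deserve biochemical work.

Before ranking variants, find the dose at which the normal clone rescues, starting with no arabinose. Leakage from a multicopy plasmid can supply enough enzyme, while full induction can push polysaccharide down to mutant levels. A poorly expressed variant could then outrank the normal gene.

1. Put the empty vector and the normal clone separately into both parent and mutant. The parent with the clone shows whether extra enzyme is harmful.
2. Grow starters without arabinose, and leave glucose out of the assay medium. Prior induction carries enzyme over, and glucose represses the leakage you want to test.
3. Split all four strains between zero and 0.2% arabinose, preferably adding 0.0002%, 0.002% and 0.02%. These intermediate doses are only starting points and may induce cells unevenly.
4. Follow growth, harvest at a matched phase, and divide polysaccharide by cell density. Division alone cannot compensate for hours of delay.
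5. Calculate percent rescue at each dose as 100 × (C − M)/(W − M). C is the mutant with the clone, and M and W are the empty-vector mutant and parent at that dose. Reproducible rescue at zero counts, even if induction abolishes it.
6. Compare the two parent strains. Wherever the clone reduces production or growth, failed rescue is uninformative.
7. Choose the lowest dose giving nearly parental output and normal growth. Raise it if rescue is partial and the parent is unharmed. If nothing works, try a single copy under the native promoter.
8. Compare the variants at the chosen dose, checking protein abundance before calling a residue catalytic. Where possible, test a second phenotype, which may require a different dose.

Evidence for suppression by excess enzyme is narrow, and the mechanism is unknown. Highly expressed genes or tighter vectors may need induction, so run both conditions for each new gene.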